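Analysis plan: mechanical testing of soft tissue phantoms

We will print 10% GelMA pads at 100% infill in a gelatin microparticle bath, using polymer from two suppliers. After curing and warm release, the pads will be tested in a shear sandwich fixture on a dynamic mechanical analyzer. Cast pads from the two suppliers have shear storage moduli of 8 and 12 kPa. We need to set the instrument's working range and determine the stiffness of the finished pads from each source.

The working range must reach down to hundreds of pascals and preferably lower. Dividing each cast modulus by 15–20 gives about 0.4–0.5 and 0.6–0.8 kPa. Ordinary dilution and porosity corrections suggest only threefold softening, which could lead us to choose a fixture with too little sensitivity. The larger loss probably arises when incorporated bath particles melt and leave pores within the filaments. Full infill does not prevent this, and the loss belongs to the material whichever instrument measures it.

We will first confirm that the analyzer resolves the expected forces at small strain. For each supplier, we will test three independent print batches beside castings of the same ink, matching strain and frequency at 37 °C and logging extrusion pressure.

We will report the cast-to-printed modulus ratio within each supplier before comparing suppliers, because fabrication route can outweigh polymer source. The planning factor has support from only a narrow range of conditions, so it serves as an order-of-magnitude guide until our measured ratios replace it.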